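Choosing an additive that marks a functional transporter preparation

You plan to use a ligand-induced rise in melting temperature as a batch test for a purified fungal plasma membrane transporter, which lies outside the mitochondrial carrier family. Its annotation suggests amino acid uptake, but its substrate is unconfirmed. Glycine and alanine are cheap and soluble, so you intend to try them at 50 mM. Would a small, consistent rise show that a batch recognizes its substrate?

Problem: Such a rise could pass a batch without demonstrating recognition. Glycine and alanine at 10 to 50 mM stabilize mitochondrial carriers that transport unrelated compounds. A fungal protein from another family may or may not do likewise, so find out under your own conditions.

Check: Obtain several members of your transporter's family with known substrates unrelated to these amino acids. Match the buffer, detergent and lipid across all preparations. Melt every protein in triplicate without additive and with each amino acid at 10 and 50 mM. Calculate shifts from each protein's own additive-free value, and compare them at equal concentrations. Do not substitute a fixed allowance for background.

Interpretation: When the relatives show about the same small rise, my own view is that general stabilization accounts for all of it. Whatever its origin, that rise supplies no evidence of a substrate.

Action: If the response is shared, screen a wider set of compounds. If it is confined to your transporter or clearly stronger there, confirm uptake in a transport assay before adopting that additive for batch testing.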